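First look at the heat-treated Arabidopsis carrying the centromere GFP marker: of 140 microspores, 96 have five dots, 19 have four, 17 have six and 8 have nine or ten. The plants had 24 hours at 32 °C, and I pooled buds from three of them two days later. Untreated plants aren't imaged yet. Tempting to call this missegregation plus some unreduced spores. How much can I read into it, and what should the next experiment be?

Your interpretation is plausible, since 32 °C is known to disturb both chromosome segregation and meiotic cytokinesis in Arabidopsis, but I'd call it preliminary. You have 26% of spores with four or six dots and 6% with nine or ten, with no baseline for counting error. Pooling also means that one plant or bud could account for most of them.

The fours are the weakest evidence, because overlapping or missed dots could account for them all. Sixes are more persuasive, but check their stage. Meiocytes, tetrads and young microspores can carry a green autofluorescent dot that mimics a centromere until the mid-uninucleate stage. This isn't seen everywhere, so look for it in nontransgenic buds. Separated sister centromeres or stray specks can also add one. The nines and tens are good candidates for unreduced spores, especially if they are larger. Check those with DAPI, since a normal spore after pollen mitosis I also has ten centromeres, split between two nuclei. Failed cytokinesis can give binucleate spores too, so record stage and size.

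Image untreated plants first, with identical settings and z-steps of 0.3 to 0.5 µm. In both groups, count only late uninucleate spores, which are enlarged and vacuolate with one decondensed nucleus. If sixes persist only in the heated plants, you probably have a real effect. Then repeat the treatment with five or six plants per group, keeping plants separate and scoring about 100 spores from several buds of each, blind. Treat the plant as your replicate, and keep the heated ones well watered so you aren't also testing drought.

The most informative addition is to look at tetrads. Sample at the end of the heat and 24 hours later, then score microspores at 48, 72 and 96 hours, since each bud catches the heat at a different stage and needs time to reach the counting stage. Dyads and triads would support unreduced spores, while micronuclei would support missegregation. Score tetrads with DAPI, since the false dot can distort GFP counts and a WOX2-driven marker isn't visible that early.

Fix some buds in 3:1 ethanol and acetic acid as the heat ends, too. DAPI spreads will reveal univalents, laggards or unequal meiosis II groups, and give you an answer independent of the GFP.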